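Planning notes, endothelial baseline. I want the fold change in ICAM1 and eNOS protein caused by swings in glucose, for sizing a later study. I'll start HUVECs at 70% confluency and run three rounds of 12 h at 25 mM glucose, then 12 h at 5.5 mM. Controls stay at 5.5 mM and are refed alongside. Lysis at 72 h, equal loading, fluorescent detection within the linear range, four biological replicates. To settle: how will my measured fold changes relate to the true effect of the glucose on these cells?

Your ratio depends on what separates the two arms besides glucose. Refeeding them together matches fresh serum, growth factors, temperature changes and fluid shear, so handling should largely cancel. Antibody affinity and transfer efficiency should also cancel for the same protein on the same membrane, provided you subtract background.

Osmolality does not cancel. Each switch adds or removes about 19.5 mOsm/kg against roughly 290, a change of about 7%. To mislead you, that would have to shift ICAM1 or eNOS by a good fraction of the glucose response. Strong hypertonic responses generally involve steps several times larger, and endothelial cells regulate their volume well within a 12 h phase. I would expect a minor contribution. A matched arm cycled with 19.5 mM mannitol would document this in the later study, but its absence should not spoil your estimate.

The other possible mismatch is the denominator. Starting at 70%, both arms will probably be confluent by 72 h, but glucose could slow growth or cause some cell loss. Equal loading corrects for the amount of material, although it cannot correct for density-dependent expression. That would take a visible difference between the monolayers, which you can check at harvest. Normalise to a total-protein stain, since GAPDH could itself respond to glucose.

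Your measured fold changes should therefore be a fair estimate of the true effect of this regimen, with no substantial built-in inflation or compression. ICAM1 will most likely rise modestly, while total eNOS may fall but is less predictable. The values describe protein remaining 12 h after the last high-glucose phase, relative to steady 5.5 mM, so they include both the extra glucose exposure and its fluctuation. You can use them to size a later study with the same schedule and harvest time, planning around the cautious end of the interval.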